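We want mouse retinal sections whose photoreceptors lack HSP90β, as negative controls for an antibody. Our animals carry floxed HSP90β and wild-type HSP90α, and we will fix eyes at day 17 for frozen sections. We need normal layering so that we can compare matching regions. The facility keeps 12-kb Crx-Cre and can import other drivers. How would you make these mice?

**Best answer:** Whenever one marker defines a target, other populations may be swept in and their traits misassigned, much as Listeria strains of different serotypes can share a PCR pattern and be counted together.

The 12-kb driver does reach pigment epithelium and brain. For that to spoil your sections, those tissues must suffer from the deletion. With both cytosolic HSP90s removed, this line gives whorled retinas and stunted mice, and you would need the 219-kb BAC-Crx-Cre. Your mice retain HSP90α, however, and removing β alone leaves normal retinas with either driver.

Use the facility's line. Cross Cre-positive flox/+ mice to flox/flox mice, which with unlinked loci gives a quarter knockouts and a quarter Cre-negative flox/flox controls. Stain their sections side by side and compare the photoreceptor layers.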